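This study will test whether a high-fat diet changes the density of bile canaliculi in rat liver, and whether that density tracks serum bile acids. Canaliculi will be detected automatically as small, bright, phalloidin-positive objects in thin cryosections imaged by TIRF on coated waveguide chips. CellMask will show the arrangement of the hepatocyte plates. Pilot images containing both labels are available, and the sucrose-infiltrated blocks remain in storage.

Primary counts will come from sections never exposed to CellMask. Combining it with phalloidin creates compact bright deposits on the waveguide, which our detector could accept as canaliculi. Changing between Atto647N and Atto565 does not prevent this.

Each block will therefore supply two adjacent sections, processed on separate chips in separate liquids. One will receive phalloidin (1:100) and the other CellMask (1:2,000), for 15 minutes. Sytox Green on both will allow matching of tissue regions, but no fine colocalization will be attempted. Because membrane dye adheres to the chip, membrane acquisition will begin only after guided light has bleached the off-tissue background to a steady level.

An actin image will qualify if its signal fits liver anatomy and the surrounding waveguide is spot-free. Counts per tissue area will be averaged per rat, compared between diets, and related to bile acids.

Pilot images will be descriptive only, with scattered spots marked as probable co-staining artifacts. The size of this bias is unestablished, so we will inspect singly and doubly stained sections under matched settings.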